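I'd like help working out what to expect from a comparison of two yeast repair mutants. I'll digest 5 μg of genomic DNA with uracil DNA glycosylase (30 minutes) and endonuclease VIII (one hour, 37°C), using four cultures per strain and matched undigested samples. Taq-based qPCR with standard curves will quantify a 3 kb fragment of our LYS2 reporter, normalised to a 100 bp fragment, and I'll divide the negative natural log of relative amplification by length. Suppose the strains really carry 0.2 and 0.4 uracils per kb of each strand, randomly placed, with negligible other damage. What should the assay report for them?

The assay should report close to 0.2 and 0.4 uracils per kb, preserving the twofold difference between your strains.

The glycosylase removes each uracil and endonuclease VIII cuts the resulting abasic site, so only strands with no uracil in the amplified region remain full-length templates. With random placement, that fraction is the Poisson zero term. Your 3 kb strands carry an average of 0.6 or 1.2 uracils, leaving about 55% or 30% intact. Taking the negative natural log and dividing by 3 kb recovers the densities. Each strand is a separate template, so no factor of two is needed.

Could the primers or fragment length set the answer instead? They would have to affect intact templates differently in the digested and undigested samples. Both use the same primers on the same sequence, and the standard curves account for the lower efficiency of a long amplicon. Taq also reads through uracil, so the undigested DNA is a fair reference. Length changes the surviving fraction, but your formula allows for that, and 3 kb gives readily measurable shifts of roughly one and two cycles.

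The 100 bp reference itself loses about 2% and 4% of its templates, making the effective length 2.9 kb. Dividing by 3 therefore gives about 0.19 and 0.39 per kb, a shortfall likely to be smaller than the scatter among your four cultures.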